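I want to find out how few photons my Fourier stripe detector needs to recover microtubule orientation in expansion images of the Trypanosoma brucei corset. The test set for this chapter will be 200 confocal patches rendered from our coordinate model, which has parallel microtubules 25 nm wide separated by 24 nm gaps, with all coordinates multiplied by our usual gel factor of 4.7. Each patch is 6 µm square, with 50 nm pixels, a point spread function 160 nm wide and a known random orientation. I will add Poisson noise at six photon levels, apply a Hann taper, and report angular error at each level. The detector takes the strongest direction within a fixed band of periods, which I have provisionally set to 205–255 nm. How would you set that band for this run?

The stripes repeat at the centre-to-centre distance, which is 25 plus 24, or 49 nm. Multiplying by 4.7 gives about 230 nm, in the middle of your provisional band. Real gels vary and real corsets curve, but these patches come from parallel coordinates with one fixed scale factor, so you have no spread of spacings to accommodate.

Does that period survive the rendering? With 50 nm pixels you have 4.6 samples per cycle, comfortably above the sampling limit. Treating the point spread function as a Gaussian with a full width at half maximum of 160 nm, about 18% of the modulation remains at 230 nm. That is a substantial reduction, but it leaves a clear peak given enough photons, and its cost is part of what you are measuring. The second harmonic at 115 nm is essentially erased, so nothing would be gained by reaching for it.

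The finite patch and the taper spread the peak, which could matter if the band clipped it. A 6 µm patch holds about 26 cycles, and your limits correspond to roughly 23.5 and 29.3 cycles per patch. The Hann main lobe extends about two frequency bins to either side, from 24 to 28, so it fits. The band is also nearly six bins thick, which keeps the peak inside it whichever way the stripes fall on the Fourier grid. Leakage from the mean brightness lies far away, near the origin.

Widening the band would admit more noise peaks to compete with the true one at low photon counts. Narrowing it would exclude a few, but would begin to trim the signal and tune the detector more closely to a spacing you happen to know exactly. Neither offers a worthwhile improvement for measuring its photon requirement on this model.

I would keep 205–255 nm and run all six photon levels with it fixed. Because the geometry is specified by your own simulation, I am very confident that the band is right for this test.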